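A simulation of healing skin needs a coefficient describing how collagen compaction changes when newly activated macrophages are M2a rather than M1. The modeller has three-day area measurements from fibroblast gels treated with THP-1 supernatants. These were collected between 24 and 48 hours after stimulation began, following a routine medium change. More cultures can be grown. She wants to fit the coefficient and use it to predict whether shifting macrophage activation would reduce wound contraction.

The coefficient inherits whatever the medium contained, so begin with how that medium forms. Ignoring decay and uptake, a factor's concentration is the amount secreted since the last change divided by the volume. A change at 24 hours resets it to nearly zero.

Continuously released factors, such as IL-8, MCP-1 and TGF-β, accumulate again. Those released in an early M1 surge, namely TNF-α, IL-1β and IL-18, largely do not.

Define the response as Y = 100 × (1 − area/initial area), and the coefficient as b = Y(M2a secretions) − Y(M1 secretions). When the reset makes the two inputs alike, fitted b approaches zero, and the simulation predicts that shifting activation achieves nothing. More replicates cannot correct this. Fitting to first-day medium instead would fold the polarising agents' effects into b, and subtracting an agents-only response would assume that the effects simply add.

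The required input is therefore the early secretions without the agents, which leads to this procedure.

1. Collect 0–24 and 24–48 hour media from at least three independent cultures, spin them and keep them at −80°C.
2. Determine the six factors named above, IL-12 and the polarising cytokines in each. If the subset differences persist, the existing data may serve.
3. Otherwise, assemble a recombinant blend for each subset at its mean early concentrations, with no agents.
4. Allow the agents to decay in cell-free medium for 24 hours.
5. Expose set gels to plain medium, early medium, agents, blend, and blend plus agents. Equalise serum, testing blends at 2.5% and 10% and preferring the former.
6. Obtain Y at 24, 48 and 72 hours, and require Y(blend + agents) ≈ Y(early medium). Failure calls for revising the components or active doses.
7. Once this holds, fit b = Y(M2a blend) − Y(M1 blend) at each time, since separation may take three days.

This coefficient describes only the blended factors in culture. Evidence beyond THP-1 cells and dermal fibroblasts is lacking, so repeat the checks with primary macrophages before relying on predictions about wounds.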